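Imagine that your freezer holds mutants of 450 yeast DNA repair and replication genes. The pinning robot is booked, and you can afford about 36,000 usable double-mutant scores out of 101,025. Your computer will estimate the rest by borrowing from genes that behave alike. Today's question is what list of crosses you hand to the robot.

Ask how the computer knows that two genes behave alike. It looks at partners they have both met. Sprinkle your crosses at random, and that overlap is the gene count times coverage squared, about 57 here. Halve the coverage and only a quarter of the overlap survives.

So concentrate your effort. Draw 86 genes by lottery and cross each with every other gene. That costs 86 × 364 + 86 × 85/2, or 34,959 crosses, and the remaining genes now have 86 partners in common. Spend the last thousand or so on random pairs among those remaining genes, and lock the scores away until you test your predictions. Testing on panel pairs alone could mislead you about the empty block.

When is this worthwhile? Favor the panel at 50% coverage or below, and scatter at 60% or above. Those boundaries are approximate, the overlap explanation is unproven, and labs do not all agree. Before starting the robot, look for a similar dense map, hide entries both ways repeatedly, and see which design recovers them better.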